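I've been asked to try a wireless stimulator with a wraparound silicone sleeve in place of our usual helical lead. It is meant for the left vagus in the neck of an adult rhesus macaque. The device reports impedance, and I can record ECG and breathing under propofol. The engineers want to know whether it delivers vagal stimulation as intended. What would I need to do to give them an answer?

A sleeve can stimulate whatever lies inside it, just as a helix can, and impedance won't tell me what that is. In this part of a rhesus neck, the sympathetic trunk is usually adjacent to the vagus and sometimes fused to it.

So before wrapping anything, I'll clear about 3 cm and trace the trunk the whole way, suspecting fusion where it vanishes. I'll part the nerves, carefully opening their common sheath only if they are fused, given the risk to the fiber bundles. The trunk must stay outside the sleeve's entire length.

Then, during spontaneous breathing under propofol, I'll step through 0.2–2 mA until respiration slows, using 30-second biphasic trains, 30 Hz, 100 µs per phase, and breaks of 30 seconds or more. With helical cuffs, breathing roughly halves from about 1 mA and the heart hardly responds. That threshold may differ for this sleeve, so I'll measure it.

Sparse evidence suggests that captured sympathetic tissue can quicken the heart. If I see quickening, I'll check inside the sleeve, refit it and repeat the test before reporting to the engineers.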